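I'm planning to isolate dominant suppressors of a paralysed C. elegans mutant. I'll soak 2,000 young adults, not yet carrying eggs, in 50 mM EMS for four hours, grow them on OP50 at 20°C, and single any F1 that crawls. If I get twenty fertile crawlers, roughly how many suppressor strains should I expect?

You will be choosing each animal for its body and relying on its germ cells to match, just one generation after damaging the DNA. Damage can be copied correctly several times before a copying error makes it a permanent mutation. If that error comes after an embryo has begun dividing, only some of its cells inherit the change.

In your adults, the exposed germ cells have little or no replication left before fertilisation. A suppressor could therefore arise in the cells that make an F1 crawl and miss its germline. This is probably why most F1 candidates from treated adults fail to transmit. Expect only a few strains from your twenty.

Give the EMS to L2 larvae, whose germlines have many divisions ahead. Hatch bleached eggs overnight without food, feed them, and treat about 16–24 hours later at 20°C. That timing is for wild type, so if your mutant grows slowly, find its first molt on a pilot plate by the pause in pumping. Nearly all fertile candidates should then transmit, but confirm each in the F2, where a heterozygote gives about three-quarters crawlers.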